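When two processes can deliver one result, stopping either may change little, even if it normally matters.

Protein export from the Golgi illustrates this. Cells lacking the sorting factor AP-1 clear cargo at about normal speed, because microtubule-dependent tubules carry it away. Disrupt the microtubules as well, and the need for AP-1 appears. Measuring only the total hides a change of route.

**Exercise**

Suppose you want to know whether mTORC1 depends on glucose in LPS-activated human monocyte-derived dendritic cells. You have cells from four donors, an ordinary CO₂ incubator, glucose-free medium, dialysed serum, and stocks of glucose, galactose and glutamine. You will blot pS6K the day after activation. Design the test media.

**Solution**

Here glucose corresponds to AP-1, pS6K to cargo exit, and respiration to the tubules. A medium that favours respiration might preserve the signal and suggest that glucose is unnecessary. Galactose does exactly this in activated mouse dendritic cells, where AMPK stays off and mTORC1 stays on. Human cells regulate their metabolism differently, so treat this as a possibility to check.

Base the test on lowering glucose with no other sugar added, because galactose replacement need not create the same energy shortage. After 8 hours of activation in normal medium, wash into 10, 5, 2 or 0 mM glucose, keeping glutamine and dialysed serum constant. Harvest 20 hours later, check viability, and blot pACC and pS6K beside a 20 nM rapamycin control. Use 10 mM galactose only as a separate comparison. If compensation occurs, that arm should maintain oligomycin-sensitive oxygen consumption and pS6K, whereas low glucose should raise pACC and reduce pS6K.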